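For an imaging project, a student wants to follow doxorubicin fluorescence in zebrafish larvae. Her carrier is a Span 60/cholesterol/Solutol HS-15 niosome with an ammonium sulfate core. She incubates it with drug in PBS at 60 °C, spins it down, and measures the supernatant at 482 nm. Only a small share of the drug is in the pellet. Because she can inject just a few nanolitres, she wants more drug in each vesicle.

Question 1. Would a hotter incubation put more drug inside?

No. She should work at room temperature. Heating helps drug cross stiff phospholipid bilayers, but her membranes already let it through, and heat seems to release the gradient that traps it. Few conditions have been examined, so she should confirm this with warmed and unwarmed halves of one batch.

Question 2. Which outside buffer should she use, and how?

She should move fresh vesicles into 0.1 M Tris, pH 9.0, then promptly mix 900 µL with 100 µL of 1 mg/mL doxorubicin in saline. After about an hour in darkness, she can expect roughly double what PBS would give. The likely reason is that the drug, with a pKa near 8.2, is now mostly uncharged. Before injection, she must remove free drug and return the vesicles to a physiological buffer.

Question 3. Does everything in the pellet owe its capture to the gradient?

No. Around a third of the added drug may be taken up without one, which she can measure using Tris on both sides of the membrane. Spinning drug in Tris without vesicles will show whether precipitate contributes too.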